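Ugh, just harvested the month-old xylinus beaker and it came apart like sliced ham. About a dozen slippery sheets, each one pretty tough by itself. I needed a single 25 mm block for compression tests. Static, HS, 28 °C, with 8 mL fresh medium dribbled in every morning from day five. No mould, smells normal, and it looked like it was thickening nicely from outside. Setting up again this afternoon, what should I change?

Anchor the first pellicle in mesh. Even small feeds can submerge a floating mat, starting a new sheet above it.

Fix sterile stainless mesh rigid and level, with 1 mm openings for the cellulose to grow into. Much finer won't grip, and coarser loses more at harvest. Add HS with 10% inoculum just to the mesh, leaving 4 cm of headspace under a breathable cover. Set up several beakers, unmoved at 28 °C.

Once the pellicle forms, feed 1 mm of depth daily from above (8 mL suits a 10 cm diameter). Allow about five weeks. If liquid gaps appear, check attachment, then feed less.

If none gets thick enough, test shorter, narrower cylinders with the same proportions, since stacked sheets won't behave like one block.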